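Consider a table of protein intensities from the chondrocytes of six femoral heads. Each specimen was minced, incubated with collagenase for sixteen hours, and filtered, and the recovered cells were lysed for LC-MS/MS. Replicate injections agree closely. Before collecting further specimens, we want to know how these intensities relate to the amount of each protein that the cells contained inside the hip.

A protein's abundance P follows dP/dt = s − kP, where s is synthesis and k is the degradation constant. We want P(0), but measure P(t) after isolation has disturbed that balance. Blocking translation leaves P(t) = P(0)exp(−kt), so even brief digests deplete short-lived proteins. Both terms must therefore stop before digestion starts. Since survival is unnecessary, fix fresh cartilage in 0.1% paraformaldehyde for 2 hours at 4°C, wash, then digest. Cells are still released, and around 7,000 proteins remain quantifiable. This approximates P(0), although added proteases may still trim surface proteins.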